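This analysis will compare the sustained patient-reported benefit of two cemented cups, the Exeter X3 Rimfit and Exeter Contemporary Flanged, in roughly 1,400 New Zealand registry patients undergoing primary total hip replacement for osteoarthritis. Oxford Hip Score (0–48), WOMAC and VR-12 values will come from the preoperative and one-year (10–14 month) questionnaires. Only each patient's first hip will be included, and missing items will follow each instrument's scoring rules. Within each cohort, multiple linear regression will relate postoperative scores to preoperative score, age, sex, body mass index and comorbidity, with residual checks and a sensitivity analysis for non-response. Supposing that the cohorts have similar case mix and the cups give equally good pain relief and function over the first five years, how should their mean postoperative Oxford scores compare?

Let's draw the recovery curve first, because we're asking about sustained benefit and measuring it at one year. After hip replacement for osteoarthritis, Oxford scores climb steeply for about three months, gain a little more by six to twelve months, and then stay nearly flat for years. Could our 10–14 month window catch people still recovering? Some individuals, yes, but the mean probably moves by roughly a point or less across that window, against a total gain of around 20 points. To distort our comparison, that small drift would also have to fall unevenly between the cohorts.

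Now we extend the line to the right. Could one cup deteriorate later? Wear and loosening can eventually separate implants, but with established cemented cups they affect few patients in the early years. We have also supposed equal pain relief and function through five years, so there is no hidden divergence in that period for the one-year score to miss. Survival in the second decade is a separate question for revision data.

Next we mark the ceiling at 48. Many patients will sit at or near it, which skews residuals and could compress a subtle advantage among the best performers. Here, though, we have no true advantage to conceal, and with similar case mix the ceiling acts on both groups alike.

So we should expect essentially the same mean postoperative Oxford score for both cups, roughly 40–42. If we assume a standard deviation of about 8 and around 700 patients per cup, the standard error of the difference is about 0.4. The observed means should therefore usually fall within a point of each other, well below the roughly 3–5 points considered clinically meaningful. The one-year scores are a sound stand-in for benefit over those five years.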